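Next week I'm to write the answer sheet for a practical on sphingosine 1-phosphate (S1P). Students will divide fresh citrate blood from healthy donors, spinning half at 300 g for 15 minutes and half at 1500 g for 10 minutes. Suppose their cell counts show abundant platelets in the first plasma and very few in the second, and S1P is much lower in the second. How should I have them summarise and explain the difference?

My first thought is that the faster spin removes platelets and so lowers S1P. Is there any reason to say otherwise here?

The assumption that harder means lower can fail when a moderate spin that already clears most platelets is compared with 2000 g or more for 20 minutes. There, healthy citrate plasma can read slightly higher after the harder spin, though not every lab sees that. It is also unsafe to expect a low reading from a moderate spin without knowing whether the platelets are gone.

Neither applies to this class. Their harder spin is only 1500 g for 10 minutes, and their counts already show that it removes the platelets. The other tube holds platelet-rich plasma, which gives much higher S1P. The ordinary explanation is right, and the practical needs nothing added.

I'll have them correct both values for citrate dilution, calculate the ratio for each donor, and report the geometric mean beside the counts. The answer sheet will say that the 300 g plasma reads higher because it retains platelets.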